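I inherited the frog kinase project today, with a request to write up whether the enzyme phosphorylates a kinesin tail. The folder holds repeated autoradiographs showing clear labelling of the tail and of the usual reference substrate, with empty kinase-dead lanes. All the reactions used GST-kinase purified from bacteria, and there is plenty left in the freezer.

These bands arise from the whole fusion preparation, which could label the tail even if the kinase alone cannot. The reference would still look normal and the dead lanes would still be empty, so neither settles it.

I'll cleave half an aliquot, remove GST and protease, and mock-treat the rest. Then I'll compare background-corrected tail-to-reference ratios side by side, at equal molarity in the linear range. If the ratio holds, I can credit the kinase in vitro. If only tail labelling vanishes, I'll report that it depends on the tagged preparation.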